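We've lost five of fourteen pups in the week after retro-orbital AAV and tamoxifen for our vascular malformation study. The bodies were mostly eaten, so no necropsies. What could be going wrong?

My first suspicion is tamoxifen toxicity or poor nursing after handling, but the induced phenotype could also be killing them. Genotype any remains, or compare survivors with the expected ratio, and check when each pup died.

Losses across genotypes within a day or two suggest injection trauma, chilling or rejection. Keep the AAV volume to about 10 µL, use a 31G or finer needle, and return pups warm and rubbed in home bedding. Losses clustered in one litter suggest the dam.

Poor weight gain and deaths over several days, regardless of genotype, point to tamoxifen. Recheck the dilution and any residual ethanol. About 50 µg daily for up to three days is a common neonatal regimen.

If mainly Cre-positive pups die, suspect bleeding or shunting. Neonatal endothelial Alk1 deletion, for example, can kill within days. Reduce whichever agent drives the lesions three- to tenfold, or induce later. Cre-dependent PHP.V1-KRAS G12D at P5 may need a much bigger cut, since even 1×10⁹ GC seeds dozens of lesions, so titrate around 3×10⁷ GC per pup if you need adult survivors.

Next time, mark and genotype pups at dosing, and split littermates between tamoxifen alone, AAV alone and both. Check weights and milk spots daily, and look in twice a day. Agree endpoints with your vet, and euthanise any fading pup promptly so you can examine the brain, lungs and gut. If the cause stays unclear, dosing after weaning avoids most neonatal hazards.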